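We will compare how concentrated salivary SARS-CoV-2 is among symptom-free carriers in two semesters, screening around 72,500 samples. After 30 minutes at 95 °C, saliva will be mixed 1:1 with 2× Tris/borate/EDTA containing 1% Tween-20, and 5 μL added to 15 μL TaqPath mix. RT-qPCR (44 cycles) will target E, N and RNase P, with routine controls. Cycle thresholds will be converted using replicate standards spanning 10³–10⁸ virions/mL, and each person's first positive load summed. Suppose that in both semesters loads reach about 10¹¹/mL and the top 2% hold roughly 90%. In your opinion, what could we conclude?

If this result were wrong despite clean controls, the likeliest source would be the conversion of the earliest cycle thresholds. The standards stop at 10⁸/mL, while the samples that dominate the sum lie up to a thousandfold higher. Each reaction receives 2.5 μL of saliva, so 10¹¹/mL means about 2.5 × 10⁸ copies and a threshold near cycle 10, as a rough estimate. Neither the standards nor RNase P test that region.

Extrapolation, however, is fairly forgiving here. A 5% slope error carried over three logs shifts a load about 1.4-fold. Even a threefold overestimate of the entire top group would only reduce its true share from 90% to 75%, and bringing it down to half would need a ninefold error. Reagents are not limiting at the threshold, which is crossed at about the same amount of product whatever the input. Automatic baseline subtraction can distort very early curves, but inspecting them and rerunning the highest samples at a thousandfold dilution would settle that. A large error is unlikely.

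The other concern is interpretive. Viral load rises and falls by many logs within one infection, and a first positive catches each person at an arbitrary stage. Timing alone could generate much of the spread. This leaves the measured concentration intact, but prevents identifying the top 2% as a distinct kind of carrier.

The supportable conclusion is that, among symptom-free people at first detection, a very small minority holds most of the salivary viral RNA, and that this pattern recurred in both semesters. The 90% figure is approximate because a handful of samples drive it, and loads above 10⁸/mL should be labelled extrapolated unless confirmed by dilution. The data would not show that the same people stay high, that the RNA represents infectious virions, or that 2% of carriers cause 90% of transmission.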